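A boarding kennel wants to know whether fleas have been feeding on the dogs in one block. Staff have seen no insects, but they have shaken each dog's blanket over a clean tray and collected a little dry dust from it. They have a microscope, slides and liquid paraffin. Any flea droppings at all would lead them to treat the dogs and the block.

Flea droppings are mostly dried blood, and a few fleas leave few particles. In oil these stay small and are easily overlooked, but in water they bleed outwards. Therefore, halve the dust while dry. Give one half three drops of water on white blotting paper, allow ten minutes' drying, tap it clean and seek reddish halos. Examine the other microscopically in paraffin. A lone particle could land in either half, so accept either positive. Bloody scabs also stain, so exclude them. This reasoning extends from coat brushings, so compare both readings on your blankets.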